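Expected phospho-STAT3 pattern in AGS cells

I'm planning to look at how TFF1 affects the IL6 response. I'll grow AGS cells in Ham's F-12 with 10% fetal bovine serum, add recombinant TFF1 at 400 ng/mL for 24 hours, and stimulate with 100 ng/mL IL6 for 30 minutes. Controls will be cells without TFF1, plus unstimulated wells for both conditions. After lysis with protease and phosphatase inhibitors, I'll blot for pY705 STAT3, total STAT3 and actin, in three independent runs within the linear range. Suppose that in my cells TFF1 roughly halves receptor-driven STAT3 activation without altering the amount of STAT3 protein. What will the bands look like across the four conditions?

Let's draw four lanes: untreated, TFF1 alone, IL6 alone, and TFF1 plus IL6. Serum, incubation time and lysis are shared, and thirty minutes of IL6 should catch STAT3 phosphorylation near its peak.

One thing that doesn't cancel is whatever arrives with the recombinant protein. Could buffer or a contaminant lower phosphorylation? From a typical 0.1 mg/mL stock, we would dilute about 250-fold, leaving little buffer in medium already rich in serum protein. Trace endotoxin is also unlikely to halve the response in AGS cells, which respond weakly to it. Matching the vehicle is sensible, but we have no particular reason to expect a sizeable artefact.

We might also wonder whether 100 ng/mL IL6 saturates the pathway and hides inhibition. That would matter if TFF1 merely shifted the dose response, but our supposition is that activation itself is halved, and linear detection should preserve that ratio. Any basal signal will make the raw reduction look slightly smaller, so we subtract each condition's unstimulated value.

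We expect faint or undetectable pY705 bands, at roughly 88 kDa, in both unstimulated lanes, with TFF1 alone similar or slightly fainter. IL6 alone should give a strong band, and TFF1 plus IL6 should give one about half as intense, still clearly above baseline. Total STAT3 and actin should be even across all four lanes, so the IL6-induced rise in phospho-STAT3 relative to total STAT3 should fall by about half.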